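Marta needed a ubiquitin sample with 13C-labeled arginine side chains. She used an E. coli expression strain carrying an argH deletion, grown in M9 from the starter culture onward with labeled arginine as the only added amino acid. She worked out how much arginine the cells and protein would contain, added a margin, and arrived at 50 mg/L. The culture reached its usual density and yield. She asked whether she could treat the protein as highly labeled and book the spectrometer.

She can. A biomass budget falls short in E. coli that can make its own arginine. There, incorporation follows a sigmoid, staying low up to about 40 mg/L and passing 85% at 80–120 mg/L, although reports vary between labs and the dose needs checking locally.

Marta's strain lacks argH, so it cannot complete arginine synthesis and has no unlabeled supply to dilute her label. A shortage would have reduced growth or yield, and both were normal. She should keep her recipe, book the time, and confirm the arginine peaks in her routine first HSQC.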